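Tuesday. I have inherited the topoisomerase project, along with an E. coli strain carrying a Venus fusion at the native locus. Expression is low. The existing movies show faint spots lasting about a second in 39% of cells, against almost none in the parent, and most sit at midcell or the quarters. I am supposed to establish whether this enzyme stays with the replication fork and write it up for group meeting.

The usual argument would be that free molecules blur, the parent is blank, and so these spots are bound enzyme. Its flaw is that the parent cannot show me what unbound Venus looks like. Venus on its own can appear stationary in roughly 30% of cells, which would swallow most of my number. That isn't seen everywhere, so I need to find out on our microscope.

My first job is cloning. I'll take the enzyme's coding sequence out of the fusion, keep its promoter and translation signals, and check that the new strain has similar brightness and growth. A background figure from somebody else's promoter won't do.

The positions tempt me, but spots seldom occupy the poles anyway. I'll divide the total length of my scoring windows by nucleoid length to see how many would land there by luck. It may well be most.

I also need to know what we can see. Tagged HolD and DnaX will represent three or four copies per fork, and HolA will represent one. If only the first two rise above Venus alone, my limit is around three.

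For replication dependence, I'll wash stationary-phase cells, keep them in salts, and confirm that they aren't growing. The replisome markers ought to drop to background there. I'll skip the temperature-sensitive strain, since heat alone can remove foci.

I'll tally lasting and fleeting spots separately across independent cultures. Calling the lasting-spot fractions f for the fusion and b for Venus, I get a rough specific fraction from (f − b)/(1 − b), provided the sources are independent. A gap of five points or so won't persuade me.

If the fusion beats both controls, I can claim replication-associated binding. If its excess remains without replication, slow diffusion or general DNA binding could explain it. If there's no excess, I'll say undetected at our limit, leaving room for fewer copies, short visits or occasional forks. I can't present 39% as a minimum.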